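To find which DNA sequences a zinc-finger protein binds, people make the protein and let it select from a library. I read that preparations often glow properly and give the correct band, yet select no recognisable pattern. Nobody knows why.

In neurons, similarly, two fusion proteins still signal their association after a third is cut and transmitter release stops, probably because they pair without it. In both cases, being there is easier than working.

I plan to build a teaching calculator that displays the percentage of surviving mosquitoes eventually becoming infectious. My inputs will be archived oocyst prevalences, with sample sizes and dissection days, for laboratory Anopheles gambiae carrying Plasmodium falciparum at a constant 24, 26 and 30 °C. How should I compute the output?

My inputs also record presence, and will miss any breakdown further along. Oocysts are my correct band, and salivary gland sporozoites my working protein. Copying the numbers across would teach students that hot mosquitoes are much more dangerous than they are.

Unlike those experimenters, I can't test my samples, so I must borrow a conversion probability. It is close to one at moderate temperatures, but heat destroys established infections above 28 °C, leaving about 0.14 at 30 °C, on sparse evidence. I'll multiply each prevalence by its matching conversion, carrying both uncertainties, so 60% at 30 °C becomes about 8%. This doesn't count early losses twice, since conversion applies only to oocyst carriers. Development speed gets its own separate term.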